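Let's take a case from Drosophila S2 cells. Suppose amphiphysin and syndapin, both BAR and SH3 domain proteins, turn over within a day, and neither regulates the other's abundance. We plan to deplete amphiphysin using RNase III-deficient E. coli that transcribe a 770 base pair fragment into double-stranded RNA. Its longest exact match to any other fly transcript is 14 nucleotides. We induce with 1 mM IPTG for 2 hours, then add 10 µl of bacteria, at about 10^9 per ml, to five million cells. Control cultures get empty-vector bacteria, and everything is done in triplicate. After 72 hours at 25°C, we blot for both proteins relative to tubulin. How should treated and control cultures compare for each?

We are adding about 10^7 bacteria to five million cells, or two per cell. S2 cells readily engulf E. coli, and the lack of RNase III lets the bacteria accumulate intact double-stranded RNA. Once that RNA reaches the cytosol, Dicer-2 cuts it into siRNAs of about 21 nucleotides, which guide Argonaute-2 to cleave amphiphysin mRNA. Because the protein turns over within a day, 72 hours gives us time for the existing pool to decay.

We might wonder whether the treatment would lower other proteins too, especially a relative such as syndapin. Shared BAR and SH3 folds do not make it a target, however, because silencing depends on base pairing. Efficient cleavage needs pairing across most of an siRNA, roughly 19 nucleotides, and our longest match to any other transcript is 14. Weak partial matches are also diluted among the many different siRNAs made from a 770 base pair fragment. Nor should we expect a general shutdown, since fly cells lack the PKR and interferon responses that make long double-stranded RNA broadly inhibitory in many mammalian cells. Any effect of the bacteria themselves is shared by the empty-vector cultures, and normalizing to tubulin corrects for differences in loading. Finally, neither protein regulates the other, so losing amphiphysin gives us no indirect route to a change in syndapin.

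We therefore expect amphiphysin, relative to tubulin, to be clearly lower in treated cultures than in controls, probably with a residual band because not every cell will receive an effective dose. Syndapin should be the same in treated and control cultures, within the variation among our triplicates.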